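Glance at video data from chemically treated airway tissue, and you might call a lethal dose tolerable. The cilia seem to beat, and a fair area is moving. But both numbers are calculated from the same changes in pixel brightness, possibly made by drifting debris. It takes a separate viability assay to reveal that most cells are dead.

Now take an engineered mouse. Sequencing and Southern blots both say that a mutant gene replaced the normal one, when a duplication has kept both. The untouched chromosome masks the extra copy from each test. You see the connection: a single flaw satisfies every check at once.

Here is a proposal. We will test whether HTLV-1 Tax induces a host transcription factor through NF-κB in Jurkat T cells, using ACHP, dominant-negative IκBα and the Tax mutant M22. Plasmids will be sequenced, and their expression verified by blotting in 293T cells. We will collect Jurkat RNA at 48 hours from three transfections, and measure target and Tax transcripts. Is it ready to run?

Ask what all the arms take on trust, because if that gives way, they will be wrong in the same direction. It is that the T cells contain equal Tax protein. Like tissue survival or gene copy number, this is never measured. Less Tax could mean less induction by any route, and we would announce NF-κB dependence regardless.

So the plan needs an addition. In T cells, NF-κB activity can sustain Tax protein, and all three approaches can deplete it with little change in its transcript. The 293T blot won't warn you, because mutants express almost normally there. Results differ from lab to lab, so blot the Jurkat cultures themselves, at the RNA harvest, in the linear range. If Tax is lower, step down the wild-type plasmid in uninhibited cells, keeping total DNA constant, and judge each arm against the induction produced by that same amount of Tax.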